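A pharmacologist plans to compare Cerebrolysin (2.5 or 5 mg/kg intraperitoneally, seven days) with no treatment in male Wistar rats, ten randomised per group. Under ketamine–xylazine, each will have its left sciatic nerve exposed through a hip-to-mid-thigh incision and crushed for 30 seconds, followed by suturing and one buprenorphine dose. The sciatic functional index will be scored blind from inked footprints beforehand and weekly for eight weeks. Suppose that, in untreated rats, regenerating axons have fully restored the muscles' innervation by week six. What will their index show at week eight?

The index should be back near its preoperative value. It is about zero in normal rats, falls towards −100 after a complete crush, and recovers as reinnervated muscles restore toe spread and shorten the print.

Reinnervation could fail to restore the footprint if axons reached the wrong muscles, or if contractures or chewed toes distorted it. These are mainly problems after transection, however. A crush leaves the endoneurial tubes intact, guiding axons back to their original targets, and the brief denervation makes fixed contractures and serious self-mutilation uncommon. Pain from the incision will have resolved weeks earlier, and the muscles have had at least two further weeks to regain strength.

At week eight, the untreated rats should therefore score roughly 0 to −10, at or close to baseline within the scatter of the method. Since they recover essentially normal walking unaided, any benefit of Cerebrolysin would appear as an earlier rise in the weekly scores, at around weeks two to four.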